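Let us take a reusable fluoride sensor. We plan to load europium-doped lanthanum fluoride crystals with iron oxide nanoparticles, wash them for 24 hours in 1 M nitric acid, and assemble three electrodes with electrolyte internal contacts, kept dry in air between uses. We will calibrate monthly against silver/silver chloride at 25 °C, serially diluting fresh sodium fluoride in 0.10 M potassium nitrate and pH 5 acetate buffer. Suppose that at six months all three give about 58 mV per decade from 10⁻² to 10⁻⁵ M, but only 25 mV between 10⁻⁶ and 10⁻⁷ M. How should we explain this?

We should explain this as a normally working fluoride electrode approaching its detection limit. The 58 mV per decade from 10⁻² to 10⁻⁵ M is almost the theoretical 59.2 mV at 25 °C, and a much smaller response between 10⁻⁶ and 10⁻⁷ M is what we would expect even from a new lanthanum fluoride membrane.

The electrode responds to all the free fluoride at its surface. Besides what we add, this includes a little released by the crystal and traces from the water, nitrate and buffer. That background is negligible in the stronger standards, but in the weakest ones a tenfold dilution no longer produces a tenfold fall in the fluoride being sensed. As a rough estimate, a background of 4 × 10⁻⁷ M would turn our last two standards into 1.4 × 10⁻⁶ and 5 × 10⁻⁷ M. Their ratio of 2.8 gives about 26 mV, very close to our reading. The same background would shift the 10⁻⁵ M point by only about 1 mV.

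We might wonder whether six months of dry storage and reuse had degraded the surface or the internal contact. A drifting contact would mainly shift the whole curve, which recalibration takes care of, while a general loss of sensitivity would also lower the slope in the stronger standards. All three electrodes retain about 98% of the theoretical slope there. Surface wear could move the detection limit somewhat, but ours lies where a healthy crystal's usually does, so we have no shortfall that needs ageing to explain it.

We can therefore report that the electrodes remain near-Nernstian at six months from 10⁻² to 10⁻⁵ M, with a detection limit of roughly a few times 10⁻⁷ M. We should quantify within that linear range using the current calibration, and treat the 25 mV step as the ordinary curvature at its lower end.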